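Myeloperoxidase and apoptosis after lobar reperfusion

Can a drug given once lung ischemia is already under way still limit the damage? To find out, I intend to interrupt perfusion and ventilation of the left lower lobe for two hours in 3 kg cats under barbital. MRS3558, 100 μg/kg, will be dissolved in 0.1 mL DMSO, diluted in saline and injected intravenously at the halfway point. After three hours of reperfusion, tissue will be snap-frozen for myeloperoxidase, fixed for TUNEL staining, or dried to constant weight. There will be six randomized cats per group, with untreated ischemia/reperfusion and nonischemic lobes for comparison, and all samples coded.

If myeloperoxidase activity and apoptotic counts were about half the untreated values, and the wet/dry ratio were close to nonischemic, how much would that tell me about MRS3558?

I'll follow the injection first. The DMSO travels with the drug and can scavenge radicals, and the untreated cats get none. But 0.1 mL is roughly 37 mg/kg, or under 1 mM in body water, whereas antioxidant protection generally takes hundreds of milligrams to grams per kilogram. Halving the injury that way seems unlikely, although giving the controls vehicle would be easy.

The drug circulates for an hour with little access to the occluded lobe. Some will be cleared, and the rest can act on circulating neutrophils and enter at reflow. That limits where and when I can say it acted, but it cannot create false protection.

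Next I follow myeloperoxidase from neutrophils into the frozen tissue and homogenate. Some is lost to secretion or incomplete extraction, probably similarly in both groups. Oedema dilutes activity per wet gram most in untreated lobes, which would understate the benefit. TUNEL and wet/dry ratios also provide support that is independent of enzyme recovery.

I would take these results as good evidence that MRS3558, given midway through ischemia, substantially reduces neutrophil accumulation, cell death and oedema at three hours of reperfusion. Lasting protection, efficacy when given after reflow, and dependence on A3 receptors would remain separate questions.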